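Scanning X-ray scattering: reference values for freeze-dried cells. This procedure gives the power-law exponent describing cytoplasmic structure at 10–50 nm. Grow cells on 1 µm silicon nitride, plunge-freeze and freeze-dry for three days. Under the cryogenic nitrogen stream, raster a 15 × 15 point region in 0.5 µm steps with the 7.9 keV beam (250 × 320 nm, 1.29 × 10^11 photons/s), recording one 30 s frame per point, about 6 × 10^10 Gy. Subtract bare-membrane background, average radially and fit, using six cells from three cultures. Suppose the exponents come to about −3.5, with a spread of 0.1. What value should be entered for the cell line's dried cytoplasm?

Your entry is meant to describe dried cytoplasm, so the question is whether the cytoplasm keeps its structure while you record it. A rough tolerance for cryogenically cooled biological material is 10^8 Gy per nanometre of feature size, or about 10^9 Gy at 10 nm and 5 × 10^9 Gy at 50 nm. Your 6 × 10^10 Gy exceeds that by roughly ten to sixty times. Even allowing generous uncertainty for dried material, the limit is passed within the first few seconds, and most of each frame comes from altered material. Cooling slows the movement of radicals and fragments, but it does not prevent bond breakage or, at this dose, mass loss and rearrangement.

Would that error cancel? A uniform loss of intensity would leave the exponent alone, but fine features generally degrade before coarse ones, which changes the slope. Subtracting bare membrane removes the support's scattering, but that reference contains no cytoplasm undergoing damage, and its subtraction matters more as the cell signal fades. Stepping 0.5 µm gives you mostly fresh material, yet each point then destroys its own structure during the exposure. All six cells receive the same dose, so the spread of 0.1 may simply show reproducible damage. A single frame per point hides that history.

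I would not enter −3.5 as the reference value. Record it only as an apparent exponent at 6 × 10^10 Gy, since the undamaged value cannot be recovered from these frames. On fresh cells, use exposures of roughly 10–50 ms, corresponding to 2 × 10^7 to 10^8 Gy, and recover signal by averaging many cytoplasmic positions. Also record successive short frames at fixed positions to find where intensity and slope begin to drift. Enter the exponent from the low-dose plateau, with its dose and fitting range.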